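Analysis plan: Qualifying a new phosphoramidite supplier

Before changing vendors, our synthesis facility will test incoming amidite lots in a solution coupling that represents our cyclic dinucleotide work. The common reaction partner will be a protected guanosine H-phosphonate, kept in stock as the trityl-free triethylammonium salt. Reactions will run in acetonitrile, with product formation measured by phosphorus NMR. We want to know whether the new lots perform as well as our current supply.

Treat the H-phosphonate with dichloroacetic acid and pyridine before testing any lot, even though it needs no detritylation. The stock salt may remain largely undissolved, making good amidite look defective, and raising the pyridinium trifluoroacetate dose or substituting ethylthiotetrazole would not remove that cause.

Confirm that its protecting groups withstand acid. For each mmol, combine 12 mL of dichloromethane, 10 equivalents of water and 12 mL of 6% dichloroacetic acid in dichloromethane with the salt. Stir for ten minutes, add 18 equivalents of pyridine, concentrate, and co-evaporate three times from anhydrous acetonitrile. Skip all purification, because residual pyridinium dichloroacetate probably drives the coupling.

Count a test as valid only if the residue dissolves at about 0.4 M in dry acetonitrile. Add 1.3 equivalents of amidite, diluting to 0.1 M, without activator. After ten minutes at room temperature, compare the product phosphite signal near 140 ppm across lots under identical acquisition conditions.

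Experience with this treatment is sparse, so establish that it works with the current supply before rejecting any new lot.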